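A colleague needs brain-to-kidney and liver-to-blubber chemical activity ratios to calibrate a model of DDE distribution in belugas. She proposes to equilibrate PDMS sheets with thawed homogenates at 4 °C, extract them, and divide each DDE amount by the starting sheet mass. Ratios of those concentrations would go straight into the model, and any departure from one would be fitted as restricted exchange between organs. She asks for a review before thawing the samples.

The plan could fit a sampling artefact as physiology. PDMS takes up lipid along with the DDE dissolved in it, inflating apparent concentrations, and unequal uptake does not cancel in a ratio. Weight gains average about 1% but scatter widely, and brain gives about half the gain of the leaner kidney. Organ fat content therefore cannot supply the correction.

She should weigh each clean, dry sheet on a microbalance, then wipe, briefly water-rinse, dry and reweigh it after exposure. Triplicates and blanks for each organ will show whether the gain exceeds weighing noise and matches the blank-subtracted extractable lipid.

A reasonable starting correction is C = A / [m(1 + Kf)], using blank-corrected DDE amount A, initial mass m, the sheet's own fractional gain f, and DDE's lipid/PDMS partition coefficient K. Organ means can replace noise-dominated gains.

Assuming equilibrated lipid accounts for the gain and K is 23, her uncorrected brain-to-kidney ratio would be roughly 7% low, which the model would read as restricted exchange. She should add the weighings and checks before fitting anything.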